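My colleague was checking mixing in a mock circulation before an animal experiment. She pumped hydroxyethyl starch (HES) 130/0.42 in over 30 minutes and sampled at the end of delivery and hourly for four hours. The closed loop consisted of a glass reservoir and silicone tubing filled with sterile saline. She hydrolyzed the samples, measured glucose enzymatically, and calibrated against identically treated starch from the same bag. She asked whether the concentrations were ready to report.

Her calibration is appropriate. An enzymatic assay underestimates HES when the sampled polymer is more heavily substituted than the standard. That happens in an animal, largely before a half-hour infusion ends, probably because lightly substituted material is cleaved and cleared first. This loop, however, contains only saline, with no amylase to cut the starch and no route of elimination. The polymer in every sample therefore still matches the bag. She should report the enzymatic concentrations as calculated, with no second assay or correction.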